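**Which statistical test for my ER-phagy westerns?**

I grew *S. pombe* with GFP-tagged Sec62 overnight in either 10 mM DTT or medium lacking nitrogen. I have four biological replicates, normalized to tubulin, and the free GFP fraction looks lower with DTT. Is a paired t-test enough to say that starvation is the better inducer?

**Best answer:** That 10 mM DTT can inhibit the vacuolar proteolysis that produces your band, so even a significant difference could rank induction backwards. Evidence for outright reversal is limited, but you can check without relying on cleavage. Treat a fusion-defective strain such as *fsc1Δ* both ways for equal times, with an untreated control. By thin-section EM, score double rings (autophagosomes holding membrane cargo) in over 50 cells per condition, and compare rings per cell. Anyone using budding yeast should image delivery to the vacuole instead, as DTT-induced ER uptake there skips autophagosomes.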